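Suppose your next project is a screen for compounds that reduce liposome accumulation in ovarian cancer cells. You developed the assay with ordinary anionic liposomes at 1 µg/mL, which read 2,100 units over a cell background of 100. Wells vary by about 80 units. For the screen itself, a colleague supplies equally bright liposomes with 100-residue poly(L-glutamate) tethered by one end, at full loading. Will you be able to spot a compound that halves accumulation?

Probably not at that dose. You might expect a comfortable drop of 1,000 units, reasoning that a targeting polymer can only add binding. But the ordinary liposomes were already sticking to cells, and you have just covered the surface that did the sticking.

Begin by asking what is attached, and how. Crowd poly(L-glutamate) onto the surface by its ends and association falls around tenfold, although the charge hardly changes. We think it makes a hydrated brush. Lay it over poly(L-arginine) and association rises around tenfold. Put it straight onto cationic liposomes and you should expect no benefit. The polymer's identity matters too: tethered hyaluronan can improve uptake by liver cancer cells with plenty of CD44.

Next, confirm the loading. Full loading means about 0.15 mg of polymer per mg of lipid, beyond which you get discs or micelles. Gaps of a few nanometres between anchors will not save you, because long chains reach across them.

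Now do the arithmetic. The new reading is background plus relative association, r, times the old net signal. That is 100 plus 0.1 times 2,000, or 300. Your inhibitor takes it to 200. You are hunting a difference of 100 in wells that may vary by 80! To regain your window, you need about one over r times the dose, so cost the screen at ten times the lipid.

Finally, check, because those tenfold factors come from one ovarian line and rescue by dosing is an extrapolation. Put ordinary liposomes at 1 µg/mL next to tethered ones at 1, 3, 10 and 20. Remove background, adjust for brightness, and take the ratio of tethered to ordinary signal per dose where the curve is straight. That is your r. Read a working dose off the curve, making sure the cells stay healthy and the wells wash clean. If the curve flattens too early, screen with ordinary or layered particles.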